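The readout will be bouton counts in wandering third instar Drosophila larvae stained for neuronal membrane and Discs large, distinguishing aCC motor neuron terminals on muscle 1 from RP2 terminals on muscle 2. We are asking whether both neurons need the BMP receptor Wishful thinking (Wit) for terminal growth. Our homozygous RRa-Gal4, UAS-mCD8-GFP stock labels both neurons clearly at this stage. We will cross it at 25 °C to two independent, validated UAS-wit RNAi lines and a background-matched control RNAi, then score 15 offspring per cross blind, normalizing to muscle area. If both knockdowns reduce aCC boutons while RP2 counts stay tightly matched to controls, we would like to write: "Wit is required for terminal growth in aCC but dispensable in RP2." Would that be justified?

The aCC half looks reasonably safe. Two independent hairpins make an off-target effect unlikely, the control matches the background, and normalizing handles muscle size. RP2 also reaches muscle 1, but its small boutons have much weaker Discs large staining, so we should be able to separate them from aCC's. Could fifteen larvae hide an RP2 effect? A small one, perhaps, but tightly matched counts with a narrow confidence interval would exclude a large one.

So "dispensable" rests on Wit really being depleted in RP2. The hairpins are validated, and an aCC phenotype would show that they work there, but knockdown depends on how much Gal4 each cell makes, and for how long. Our evidence for RP2 is clear GFP in the homozygous stock. Those aren't the animals we'll score, though. The offspring have just one copy of the driver, and its Gal4 is shared between the reporter and the hairpin. This driver uses even-skipped regulatory sequence, and we can't assume its activity stays equally strong in both neurons through larval life. Halving the dose could leave aCC with enough while RP2 becomes weak or patchy, though labs' results on this are mixed.

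Would we notice? Not necessarily, because the membrane and Discs large stains reveal terminals whether or not the driver is active. Even visible GFP wouldn't settle it, since a stable reporter can linger after expression has fallen too low for useful RNAi. And both hairpins share the driver, so they would fail in RP2 together, giving exactly the tidy result we're imagining.

That possibility survives, so I wouldn't write the sentence from counts alone. I'd run the crosses and stain the offspring's nerve cords for nuclear phosphorylated Mad, comparing identified aCC and RP2 cells with controls in the segments we score. If RP2 loses that signal as thoroughly as aCC and still grows normally, the claim becomes defensible. Until then, I'd write, "RRa-driven wit RNAi reduced bouton number in aCC but not RP2," and leave RP2's requirement open.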